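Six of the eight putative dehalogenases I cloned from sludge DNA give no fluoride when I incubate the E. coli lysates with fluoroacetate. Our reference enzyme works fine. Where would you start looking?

I'd start by testing the same lysates on chloroacetate and running their total and soluble fractions on a gel. Most putative dehalogenases don't cleave C–F bonds, so two out of eight is a respectable result, and the other six may be healthy enzymes with different substrates.

Try 10 mM chloroacetate at 30 °C and follow acid release with phenol red in about 1 mM HEPES at pH 8.2. Neutralize the substrate and desalt the lysates first, since their buffer can hide the color change. Include empty vector lysate and your reference enzyme.

These are the possibilities, roughly in order of likelihood:

- If a protein is soluble and turns over chloroacetate, it is probably a dechlorinase. To catch weak defluorination, purify it and incubate about 10 µM enzyme with 10 mM fluoroacetate overnight at pH 7.5 and 9. Read it with a fluoride electrode or ion chromatography against an enzyme-free blank.
- If the band appears only in the total fraction, the protein is insoluble and hasn't had a fair test. Induce overnight at 16 to 18 °C, with about 0.1 mM IPTG if that is your inducer, and fall back on an MBP fusion or chaperone coexpression.
- If there is no band, sequence the construct and check the frame, start site and gene completeness, since environmental clones can be truncated or chimeric. If those are fine, blot for the tag if there is one, then try a strain supplying rare tRNAs or a codon-optimized gene.
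- If it is soluble but inactive on both substrates, try racemic 2-chloropropionate and check the catalytic residues against characterized relatives. The HAD superfamily contains many phosphatases, and fluoroacetate dehalogenases resemble epoxide hydrolases, so misannotation is common. If the residues are intact, try moving any tag to the other end.

Once a purified enzyme dechlorinates well but releases no fluoride overnight, I'd record it as negative at your detection limit and keep it for comparison with your two hits. If they are HADs, compare the full sequences, since defluorination depends partly on residues outside the active site, probably including the C-terminus.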